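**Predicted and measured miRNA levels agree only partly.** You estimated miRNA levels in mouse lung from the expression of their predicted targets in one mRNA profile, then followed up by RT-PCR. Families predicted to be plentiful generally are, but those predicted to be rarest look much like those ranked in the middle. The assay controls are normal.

Reading target expression as an inverse abundance scale is common, but it fails for targets above background. Raised and unshifted sets correspond to similar miRNA levels, plausibly because repression is already negligible in both. Your assay may be fine.

Rescore with one-sided tests for lowered targets against all expressed predicted targets, and report everything else as showing no detected repression. Compare RT-PCR values for each shifted group separately with the unshifted group. Inspect the raised sets for long, GC-poor 3′UTRs, which often accompany this pattern, although they are not a proven cause.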